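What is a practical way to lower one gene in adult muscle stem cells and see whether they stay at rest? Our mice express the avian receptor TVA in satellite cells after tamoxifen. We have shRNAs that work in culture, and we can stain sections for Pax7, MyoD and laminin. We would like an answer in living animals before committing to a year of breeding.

Most people would injure the muscle first, since RCAS vectors favor cycling cells. Unfortunately, that ends quiescence in your controls too.

Leave it intact and deliver concentrated RCAS, carrying mCherry and your shRNA, through the tail vein daily for three days after inducing TVA. This can transduce enough cells to score. After three weeks, expect scrambled-labeled cells to remain above 95% Pax7+ and below 5% MyoD+. Against that baseline, increased MyoD and fiber labeling reveal activation.

Reports from other groups are mixed, so measure labeling in a few mice before scaling up.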